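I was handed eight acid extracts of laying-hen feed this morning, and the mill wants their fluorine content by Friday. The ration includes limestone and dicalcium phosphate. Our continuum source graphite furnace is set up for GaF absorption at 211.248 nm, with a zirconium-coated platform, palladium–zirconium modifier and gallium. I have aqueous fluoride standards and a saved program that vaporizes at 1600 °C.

My instinct is to keep the heat to break up the calcium salts, but GaF already forms efficiently at 1200–1300 °C with excess gallium. Calcium that is harmless there can cost about a fifth of the recovery at 1600 °C, probably by atomizing and forming CaF. Phosphate's overlapping spectrum also grows with heat. My aqueous standards would reveal neither problem.

So I will pyrolyze at 500 °C, scan vaporization from 1000 to 1600 °C with a standard and an extract, and settle just above the signal maximum, probably at 1300 °C.

Then I will dilute toward 0.1 mg/L fluoride and prepare equally diluted portions with another 0.1 mg/L added. From integrated absorbances, c = 0.1 mg/L × (A_sample − A_blank)/(A_spiked − A_sample), which I multiply by the dilution factor. Spiking cannot remove overlap, so dense structured background means diluting further, as far as the blank allows.

The sizes of these biases rest on thin evidence, and layer feed is very rich in calcium. I will check recovery with and without calcium and phosphate at our levels.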